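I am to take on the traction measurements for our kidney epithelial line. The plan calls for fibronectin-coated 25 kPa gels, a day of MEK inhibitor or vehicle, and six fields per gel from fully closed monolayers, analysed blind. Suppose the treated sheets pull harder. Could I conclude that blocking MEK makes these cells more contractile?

"Harder" would describe a gap between two groups, and I would be assigning all of it to one. But a gap opens just as readily when the comparison group sinks. I remember this from mutant and normal B cells sharing a mouse: the mutants can seem to have sped up more than they really have because their normal neighbours slow down.

My vehicle sheets could be the ones sinking, though through closure rather than competition. Control traction can fall to roughly a third between 80% and full coverage, while MEK-inhibited cells stay level. I might then claim a gain in force when the cells had merely missed a decline. The mechanism is unknown, and I shouldn't assume that a pattern from one line holds exactly in ours.

Since the same drug could look inhibitory at 80%, closed sheets alone won't support my claim. I'll run both treatments at both coverages together, in at least three independent experiments, and plot absolute values. If controls fall while treated cells stay flat, with a narrow interval and above noise, I'll write that treated cells lack the confluence-associated drop in traction.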